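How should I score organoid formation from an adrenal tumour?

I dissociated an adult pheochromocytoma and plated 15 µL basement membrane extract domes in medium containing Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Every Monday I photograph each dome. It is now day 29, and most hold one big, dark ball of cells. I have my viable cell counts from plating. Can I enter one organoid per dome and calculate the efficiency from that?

A ball like that can form when mesenchymal-looking cells weave a web inside the dome at about three weeks, then contract. The organoids can arise elsewhere, because cells migrate out and produce them beyond the matrix from about day 14. Your photographs may therefore show the dense cluster and miss the yield.

Before your next feed, take a 4× tile scan from wall to wall, through the floor and the dome's depth, and repeat it weekly. Examine any structures at 10× or 20×. Using one size threshold, tally outside organoids, organoid-like structures inside, and dense clusters separately. Exclude aggregates visible in your earliest pictures. Divide organoids by viable cells plated, state location and day, and leave the dense clusters out.

Organoids may be loose, so pipette medium off gently from a clear spot and inspect it. At harvest, save the medium and rinse the floor before dissolving the dome, tube the cluster separately, and rescan.

The evidence for this pattern is thin, so let your scans confirm where your donor's organoids grow.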